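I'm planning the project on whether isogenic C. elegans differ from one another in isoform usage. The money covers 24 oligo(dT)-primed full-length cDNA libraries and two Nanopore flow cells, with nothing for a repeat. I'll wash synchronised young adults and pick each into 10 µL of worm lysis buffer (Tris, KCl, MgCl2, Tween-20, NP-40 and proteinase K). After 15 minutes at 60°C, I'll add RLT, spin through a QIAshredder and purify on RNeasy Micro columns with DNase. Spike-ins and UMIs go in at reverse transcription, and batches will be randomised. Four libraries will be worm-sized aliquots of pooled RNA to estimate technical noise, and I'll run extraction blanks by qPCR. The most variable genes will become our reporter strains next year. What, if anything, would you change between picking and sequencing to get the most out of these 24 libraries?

With oligo(dT) priming, a break in a transcript removes everything upstream of it from the cDNA. A worm whose RNA is slightly more degraded will therefore seem to use fewer long isoforms and more short ones, which is just the kind of individual difference you are looking for.

That makes the 15 minutes at 60°C my main concern. The buffer is designed to release DNA for PCR, and it contains no strong denaturant. Proteinase K will destroy RNases eventually, but they have time to act as the tissues open, and warm magnesium adds some chemical cleavage. Since cuticles will give way at different moments, I would expect the damage to vary between worms. RLT stops further degradation but cannot undo it.

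Your controls would largely miss this. The spike-ins and UMIs arrive afterwards, the blanks measure contamination, and the pooled RNA aliquots skip individual lysis and extraction. They could give a reassuringly low noise estimate while handling differences put long or fragile transcripts at the top of your reporter list.

The other candidates worry me less. DNase deals with genomic DNA, UMIs with most amplification noise, and randomisation with systematic batch effects. Two flow cells will restrict you to reasonably well expressed genes, but those are sensible reporter candidates anyway. Simply dropping an intact worm into RLT would be a poor fix, though, because the cuticle can resist it.

I would replace the warm digest with mechanical disruption in denaturant. Pick each washed worm into a small volume of RLT with reducing agent, freeze it immediately, and grind or bead-beat it as it thaws, then continue with your columns. I am fairly sure this is safer for full-length RNA, but less sure of the yield in your hands. So try it on spare worms before committing any libraries, using qPCR to check for consistent recovery and consistent 5′ to 3′ ratios on a couple of long transcripts. Also make your four technical controls from worm-sized portions of a pooled lysate, each purified on its own column, so that the noise estimate includes extraction.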